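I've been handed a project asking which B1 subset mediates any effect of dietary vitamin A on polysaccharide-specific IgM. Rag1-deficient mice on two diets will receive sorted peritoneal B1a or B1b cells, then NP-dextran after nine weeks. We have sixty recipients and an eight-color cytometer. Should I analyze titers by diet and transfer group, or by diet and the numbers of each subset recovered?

The first analysis lets the starting material stand for whatever is there nine weeks later. Yet growing populations can change their makeup, and a treatment effect then gets assigned to cells that may not have produced it.

In my case, the B1a arm could become a mixture while the B1b arm stays mostly B1b. Nobody has settled whether that reflects conversion or outgrowth. A dietary effect confined to B1b cells could appear in both arms, and I'd mistakenly call it shared. Results elsewhere are inconsistent, so I should measure the drift before assuming it.

I'll use recovered numbers. Each mouse needs paired serum and counted lavage, with B1 cells gated first and CD5 applied afterward. I'll examine both counts by group and diet, then plot specific IgM against each. If the counts aren't strongly correlated, I'll fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) within each diet and compare the coefficients. Otherwise I'll stay descriptive. Only if the sorted phenotypes hold will I let the transfer groups stand for the subsets.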